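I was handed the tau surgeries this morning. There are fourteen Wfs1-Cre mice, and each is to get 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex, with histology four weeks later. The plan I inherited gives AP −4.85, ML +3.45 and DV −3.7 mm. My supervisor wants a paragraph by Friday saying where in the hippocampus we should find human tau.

My instinct is to write CA1, since Wfs1 neurons project there, but the driver only spares the dentate when the injection is dorsal. At this AP and ML, DV −3.7 should give dentate tau with weaker CA1 labeling, even with Cre working properly. That is my prediction for the plan as written. If we want CA1-selective spread, I need DV −3.3. The evidence is slight, so I'll check both depths with a Cre-dependent reporter first. Afterward, I'll classify placements blind to hippocampal staining and keep dorsal and ventral animals apart.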